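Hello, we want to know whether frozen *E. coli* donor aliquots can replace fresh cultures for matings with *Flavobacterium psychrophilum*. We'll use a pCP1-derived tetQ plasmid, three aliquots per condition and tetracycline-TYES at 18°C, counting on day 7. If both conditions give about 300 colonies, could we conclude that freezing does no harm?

Your argument depends on two counts agreeing, and both include anything that grows without the event you care about. A large shared background makes different treatments look alike, even when one has failed completely.

Your two conditions share the recipient. On tetracycline-TYES, this species can produce hundreds of false-positive colonies by days 6–7, even after mating with a plasmid-free donor. The reason hasn't been established. You could thus approve frozen donors that transfer nothing, and 300 colonies wouldn't show that the fresh ones worked either.

Make the comparison with a vector carrying aac(6′)-aph(2″) in place of tetQ. On 10 µg/mL gentamicin, expect real transconjugants in 3–4 days. Give each condition a matched plasmid-free mating, which should remain blank, and score daily. Restreak a random sample, verify the plasmid by extraction, and compare confirmed transconjugants per viable recipient.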